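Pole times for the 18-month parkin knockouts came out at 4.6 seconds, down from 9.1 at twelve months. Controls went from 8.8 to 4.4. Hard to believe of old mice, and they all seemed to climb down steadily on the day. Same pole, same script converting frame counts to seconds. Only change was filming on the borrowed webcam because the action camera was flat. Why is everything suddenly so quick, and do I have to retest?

The webcam almost certainly recorded at half the action camera's frame rate, probably 30 frames per second against 60, while your script kept dividing by the old number. That would halve every time in both groups, just as you found. Corrected, the knockouts would be about 9.2 seconds and controls 8.8, essentially unchanged from twelve months. You shouldn't need to retest.

To confirm, open an original file from each session in MediaInfo or ffprobe and compare the frame rates with the value in your script. Then time a few descents with a stopwatch during normal playback, expecting about nine seconds. If that fits, change the script to read the rate from each file and rerun both ages.

Check every webcam clip before simply doubling the results, because webcams can drop frames or slow their capture in dim light. If the rate varies, use the timestamps of the start and finish frames instead of frame counts. The coarser resolution at 30 frames per second is negligible for a descent this long.

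I'd only retest if playback looks sped up or jumpy and you can't recover the true timing. Even then, first try filming a running stopwatch with the same webcam, software and lighting, which may give you the correction factor. A few seconds of stopwatch footage at the start of future sessions will catch this straight away.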